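A comparator that produces the effect under test can conceal it. Consider an antiviral coating judged against uncoated steel. Over a day of wet contact, the steel alone can greatly reduce recoverable virus, so a working coating scores close to zero. It takes an inert plastic surface to reveal that both specimens are active.

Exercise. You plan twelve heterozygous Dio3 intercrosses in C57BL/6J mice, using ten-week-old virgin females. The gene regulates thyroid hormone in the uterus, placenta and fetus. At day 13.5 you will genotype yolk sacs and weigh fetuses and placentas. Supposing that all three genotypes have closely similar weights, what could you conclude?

Solution. All the groups occupy one environment, and any influence it has on them cancels. The mutant pregnancy corresponds to the steel, and the fetus's genotype to the coating. Nothing corresponds to the plastic. You could conclude that fetal genotype adds little, but "Dio3 does not affect growth" would be wrong.

At this age, intercross fetuses of every genotype are light and have heavy placentas, probably owing to altered hormone exposure. To see this, breed wild-type pairs from the same colony at the same time, again using ten-week-old virgins. Compare nulls with wild-type littermates for the fetal genotype effect. Then compare those littermates with the wild-type pairs' offspring for the shared effect, treating each dam as one replicate.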